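What has an inhibitor actually inhibited? Mirin stops an enzyme from chewing up DNA replication forks that have backed up, so finding more such forks after treatment suggests that they were being destroyed. But mirin may also encourage their formation, inflating the estimate of destruction.

Likewise, Smad6 blocks the developmental signal BMP in sea urchin embryos, but at slightly higher doses it suppresses responses to Nodal too, probably because their machinery is related. Each tool touches a second process that alters the very thing being scored.

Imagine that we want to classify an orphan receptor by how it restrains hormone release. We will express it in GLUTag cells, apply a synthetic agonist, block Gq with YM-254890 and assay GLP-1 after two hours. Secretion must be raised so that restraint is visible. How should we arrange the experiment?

As with mirin, recovery under a single drug is our evidence, and any second action will distort it. Our second process is stimulated secretion itself. Depressing it would conceal recovery and wrongly exclude Gq.

That happens with the familiar stimulus forskolin/IBMX, whose effect YM-254890 suppresses in these cells by an unknown route. Unlike Smad6, the drug can't be fixed by titration, since even 100 nM interferes.

We should therefore begin with 300 nM PMA, a protein kinase C activator that is spared. After verifying that the drug leaves PMA-only secretion intact and that the agonist measurably lowers it, we should calculate percentage inhibition separately with and without drug, and see whether it shrinks.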